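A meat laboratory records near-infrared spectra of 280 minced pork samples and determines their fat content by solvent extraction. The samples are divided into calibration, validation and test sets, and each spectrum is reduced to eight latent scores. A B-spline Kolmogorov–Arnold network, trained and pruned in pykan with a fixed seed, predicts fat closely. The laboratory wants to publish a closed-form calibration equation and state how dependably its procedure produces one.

Three quantities arise in turn: measured fat y, network prediction n and equation prediction e. Hence

y − e = (y − n) + (n − e).

A reproducible network score concerns only the first term. The second comes from choosing an elementary function per edge and fitting constants. Choices are discrete, so rounding differences could tip a close contest and redirect later fitting. That mechanism is unproven, but identical runs can produce both good and useless equations. Converting once per seed confounds this variation with seed effects.

To separate them, replicate at both levels. Run about ten seeds, then repeat at least three, including the worst and the intended publication seed, about six times, within one process and in new ones. Verify that the network reproduces, leaving conversion as the source of spread. Store every equation immediately, since it may not recur.

Conversion fits cached activations, possibly from one mini-batch, so always pass the entire calibration set through the pruned network just beforehand. Edge errors combine, so afterwards refit all constants jointly for about 200 steps without the sparsity penalty. Neither precaution guarantees success.

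Scaling the squared second term by the network's variation gives

fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

Record this on validation samples with network accuracy, printed-equation accuracy and term count. Reject and count fidelities below roughly 0.5, a thinly supported cutoff. Because the two errors can reinforce each other, check accuracy even when fidelity is high.

Selection would bias a test score, so choose first. Report coefficients, seed and test score, with your own median, range and failure count at each level.

Finally, the second term essentially vanishes if the edges are already elementary. Therefore also train with Chebyshev, power or Gaussian radial edges, accepting possibly longer equations. Select the basis by cross-validation, seed before initialisation, and map inputs to [−1, 1] using training ranges, clipping and flagging excursions.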